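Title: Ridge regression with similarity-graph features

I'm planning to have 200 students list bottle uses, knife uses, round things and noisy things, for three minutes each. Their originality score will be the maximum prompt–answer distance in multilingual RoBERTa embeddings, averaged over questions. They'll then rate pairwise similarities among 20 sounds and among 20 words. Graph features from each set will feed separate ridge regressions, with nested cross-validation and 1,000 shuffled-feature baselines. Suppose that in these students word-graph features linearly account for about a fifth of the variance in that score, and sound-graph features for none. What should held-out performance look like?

Let's start with what we are predicting. The outcome is a distance in one embedding model, and we might worry that it captures originality poorly. Rare words or irrelevant answers can lie far from a prompt, and taking the maximum gives students with longer lists more chances to score highly. That matters if we later make claims about creativity in general. Here, though, we have supposed that word-graph features explain a fifth of the variance in this very score. Its imperfections are already included in that fifth, so they do not reduce the expected prediction any further.

Next we ask how much signal we lose by estimating the model from 200 people. With five or ten outer folds, we train on 160 to 180 students. If we have five to ten features, the rough cost of fitting them is the unexplained variance, 0.8, times the number of features divided by the training size. That comes to about 0.02 to 0.05 in R². Ridge shrinkage helps with correlated graph measures, and nested cross-validation keeps the choice of penalty from flattering the result. We would need many dozens of largely uninformative features to lose most of the signal.

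So we should expect the word model to achieve a held-out R² of roughly 0.15, perhaps a little higher, with a correlation near 0.4 between predicted and observed scores. That means a root mean squared error about 8 to 10% below that from predicting the mean, and it should beat nearly all of the 1,000 shuffled baselines. The sound model should shrink towards predicting the mean, giving a held-out R² around zero or slightly negative, within its shuffled distribution. We would read this as modest, real prediction of the originality score from word graphs and none from sound graphs.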